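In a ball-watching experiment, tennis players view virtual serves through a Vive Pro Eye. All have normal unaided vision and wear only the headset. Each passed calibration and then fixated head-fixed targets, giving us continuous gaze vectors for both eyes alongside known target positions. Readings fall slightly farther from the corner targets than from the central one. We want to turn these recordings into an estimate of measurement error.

Each reading combines the true gaze direction with tracking error. When glasses fold the headset's flaps over its illuminators, poor tracking reflects a fitting fault that should be fixed first. These players wear no glasses, so that mechanism is absent and the ordinary calculation applies.

During fixation, the unit gaze vector g should match the unit eye-to-target vector t, making the error arccos(g · t). Skip each target's first half second and use the following second. For each eye, report the angle's mean as accuracy and its standard deviation as precision. Somewhat larger corner errors are normal.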